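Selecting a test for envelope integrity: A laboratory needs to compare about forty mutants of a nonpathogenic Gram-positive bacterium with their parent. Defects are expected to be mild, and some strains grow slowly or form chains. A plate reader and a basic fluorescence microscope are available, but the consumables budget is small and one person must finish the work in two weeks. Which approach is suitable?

I would screen growth under envelope stress in 96-well plates, then confirm the hits by microscopy. Stress exposes mild defects cheaply, and comparing each strain with its own untreated culture largely allows for slow growth.

1. Spend the first three days finding doses that barely inhibit the parent. Try twofold series of lysozyme, SDS and a beta-lactam such as cefuroxime, starting from roughly 1 mg/ml, 0.05% and 16 µg/ml respectively. Sensitivity varies greatly between species, so cover about ten dilutions.
2. Screen on days four to seven at about half the parent's minimum inhibitory concentration. Inoculate 150 µl cultures at OD600 0.01, with the parent, blanks and ideally a known sensitive mutant on every plate. Three stresses plus untreated controls, repeated on three days, need about twelve plates, even with the outer wells filled with water to limit evaporation.
3. Divide treated by untreated growth for each strain and compare that ratio with the parent's. Read the plates periodically and score each strain when its own control reaches late exponential phase, since a single overnight reading lets sensitive strains catch up.
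4. Use the remaining days to retest the best five to ten with full dose series and propidium iodide staining. Stain exponential cells at about 5 µg/ml for ten minutes, with and without a brief challenge, including an ethanol-killed control. Score about 200 cells per culture, counting individual cells within chains.

If your main interest is wall turnover, autolysis in buffer with 0.05% Triton X-100 is a good alternative. Follow the percentage of starting OD for three hours. This also suits strains that grow too poorly for the screen. If reader time is scarce, spot tenfold dilutions onto stress agar instead.

I would avoid ranking by colony counts, because a whole chain gives one colony. Make a glycerol master plate at the outset, which lets you start every replicate with a multichannel pipette.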